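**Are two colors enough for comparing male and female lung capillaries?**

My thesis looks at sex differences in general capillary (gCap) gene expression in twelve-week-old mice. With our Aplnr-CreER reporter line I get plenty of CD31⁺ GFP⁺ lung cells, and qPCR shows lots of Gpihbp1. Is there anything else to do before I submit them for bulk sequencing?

Yes, treat them as gCap-enriched. That driver also marks arteries and veins, even large ones, and its venules express Gpihbp1. Those vessels hold roughly 4% of labeled cells in sections, though imaging may overlook the smallest, and your sort's purity remains unmeasured.

If unequal carryover could explain a sex difference, try adding a CD157⁻ Kit-high gate, set with fluorescence-minus-one controls. Validate it in both sexes by checking that Gja5, Slc6a2 and Amigo2 decline against your original sort while Aplnr stays. For conclusions about the enriched lineage, your present gate suffices.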